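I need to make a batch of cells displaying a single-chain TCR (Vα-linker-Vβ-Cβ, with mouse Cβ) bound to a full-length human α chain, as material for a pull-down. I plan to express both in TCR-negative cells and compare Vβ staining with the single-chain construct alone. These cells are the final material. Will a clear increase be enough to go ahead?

Yes. This setup misleads when people use it to predict mispairing in T cells, because a full-length human β can take most of the α away from the construct. That question calls for testing with and without β, followed by primary cells. You only need the two chains to pair in the very cells that you are staining, and those contain no β. Adding one would risk lowering your yield. If Vβ staining rises clearly above the construct-only control, go ahead with the pull-down.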